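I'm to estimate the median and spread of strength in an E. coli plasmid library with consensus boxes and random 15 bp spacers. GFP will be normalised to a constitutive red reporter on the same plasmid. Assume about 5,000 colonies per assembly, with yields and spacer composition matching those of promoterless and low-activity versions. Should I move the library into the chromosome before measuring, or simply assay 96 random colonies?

Copy-number variation is the usual argument for integration, but the red reporter on the same plasmid largely corrects for it.

I would still be describing a designed mixture from the members that grow, and any sequence-dependent loss would shift my estimates. With near-optimal promoters, the strongest can drop out during cloning, leaving a low ceiling and too many dampening motifs.

For that to move my median and spread, a substantial class of variants would have to be missing. I'd then have fewer colonies or different spacers than in the controls, and here both match. That also fits a spacer two bases short of optimal.

Integration would add work for little gain. I'll pick 96 colonies without regard to size or brightness, measure three independent cultures of each, and report the median and interquartile range, bootstrapping over clones for confidence intervals.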